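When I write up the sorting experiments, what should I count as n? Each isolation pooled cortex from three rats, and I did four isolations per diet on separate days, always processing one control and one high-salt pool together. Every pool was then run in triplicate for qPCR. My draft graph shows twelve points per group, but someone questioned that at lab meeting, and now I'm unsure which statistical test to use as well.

Your n is four per diet, because each independently prepared pool is one biological replicate. The triplicates only measure technical variation, so average their Ct values and plot four points per group, joining pools processed on the same day.

Use a two-tailed paired t-test on the ΔCt values, paired by day, which gives three degrees of freedom. Report the mean ΔΔCt and its 95% confidence interval, converted to fold change. Avoid the Wilcoxon test, which cannot reach two-sided significance with four pairs, and correct for multiple comparisons if you tested several genes.

The legend could read: "n = 4 independent pools per diet, each from three rats, assayed in technical triplicate."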